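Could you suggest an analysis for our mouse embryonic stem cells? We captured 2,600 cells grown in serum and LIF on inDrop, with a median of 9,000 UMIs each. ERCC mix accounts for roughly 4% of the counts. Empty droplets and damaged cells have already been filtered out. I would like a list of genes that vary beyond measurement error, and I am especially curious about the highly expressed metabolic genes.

I would calculate the error directly from Poisson sampling, which describes endogenous droplet counts well after depth is accounted for.

1. **Delete the ERCCs before totalling anything.** They can carry extra noise that mouse transcripts lack. Borrowing a dispersion of 0.1 from them would double the baseline at ten UMIs per cell, penalising your metabolic genes. A curve through the mouse genes would likewise swallow real heterogeneity.
2. **Score each gene.** Using counts k_i, endogenous totals N_i and n cells, obtain M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1). Technical noise puts V/M near one.
3. **Set the threshold.** Draw counts repeatedly from Poisson(N_i × M), and use the simulated ratios to hold the false discovery rate at 5%.
4. **Scrutinise abundant hits.** A little technical excess may remain, so see whether they also clear 1 + 0.01μ, where μ is the mean count.
5. **Test the assumption.** Other groups' findings are inconsistent, so confirm that weak genes track V = M on logarithmic axes. Leave any rise among stronger genes unfitted.

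Validate your favourites independently, since uneven lysis could also add variance.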